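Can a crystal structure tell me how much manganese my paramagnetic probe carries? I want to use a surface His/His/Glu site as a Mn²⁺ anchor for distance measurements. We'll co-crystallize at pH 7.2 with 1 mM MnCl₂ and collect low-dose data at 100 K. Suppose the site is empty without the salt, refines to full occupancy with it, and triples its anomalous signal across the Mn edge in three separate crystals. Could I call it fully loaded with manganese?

Best answer: People will ask about radiation damage, but your cold, low-dose collection makes that a minor concern.

The weak link is that you're inferring the whole contents of a site from a test for the one thing you supplied. When that thing binds loosely, traces of a stronger binder can probably take much of the space. The site still looks full, the test still responds, and repeats reproduce the same mixture.

For histidine and carboxylate ligands, the rival to consider is zinc from labware, reagents or the protein preparation. Refinement can hide the difference, and a threefold jump is about what half manganese and half zinc would give. Since Zn²⁺ is diamagnetic, you could be counting many silent sites as working probes.

So you could conclude only that some manganese is there. Even a site that stays empty until you add MnCl₂ may be dominated by zinc you never added.

To find out, list the metals in crystals grown with and without the salt, using X-ray fluorescence excited at about 12 keV. That won't locate them, so follow it with anomalous data from a single crystal on either side of every candidate's edge, always including zinc: 6.50/6.60 keV for Mn, 9.60/9.70 for Zn, and 7.07/7.17 if iron shows up. Normalize the peaks to ordered sulfurs and fit rough occupancies. Look specifically for an increase from 9.60 to 9.70 keV, because manganese gives a peak at both. If you see one, describe the anchor as mixed and quote the fitted manganese share as approximate.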